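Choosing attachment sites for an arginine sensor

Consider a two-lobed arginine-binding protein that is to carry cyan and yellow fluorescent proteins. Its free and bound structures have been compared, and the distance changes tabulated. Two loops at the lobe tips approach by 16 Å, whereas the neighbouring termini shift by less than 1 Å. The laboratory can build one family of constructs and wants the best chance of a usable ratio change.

Such tables come from structures lacking the fluorescent proteins, so they omit both their bulk and their orientation. Inserting two can impair folding or closure, even where small dyes are tolerated. Adjacent termini can yield more working sensors, probably because binding rotates the attached fluorophores. Begin with terminal fusions to the intact protein, cross all native and circularly permuted donors and acceptors, and retain pairs whose emission peaks move reproducibly in opposite directions with arginine. Few direct comparisons support this choice, so try exposed loops if the screen fails.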